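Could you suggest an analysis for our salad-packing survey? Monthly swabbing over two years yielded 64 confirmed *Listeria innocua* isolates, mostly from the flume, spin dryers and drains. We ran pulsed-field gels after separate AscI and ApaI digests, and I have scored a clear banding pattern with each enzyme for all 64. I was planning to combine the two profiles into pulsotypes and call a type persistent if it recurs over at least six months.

Go ahead with that plan. Requiring two profiles causes trouble when an *L. innocua* clone is untypeable with ApaI and drops out, taking its history in the plant with it. You have both patterns for all 64 isolates, so nothing will be lost. Compare the profiles using Dice similarity, UPGMA and 1.5% position tolerance, and give isolates the same pulsotype when they are indistinguishable with both enzymes. Then list each type's dates and locations and apply your six-month rule. Bear in mind that repeated arrival on incoming leaves could also produce recurrence.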